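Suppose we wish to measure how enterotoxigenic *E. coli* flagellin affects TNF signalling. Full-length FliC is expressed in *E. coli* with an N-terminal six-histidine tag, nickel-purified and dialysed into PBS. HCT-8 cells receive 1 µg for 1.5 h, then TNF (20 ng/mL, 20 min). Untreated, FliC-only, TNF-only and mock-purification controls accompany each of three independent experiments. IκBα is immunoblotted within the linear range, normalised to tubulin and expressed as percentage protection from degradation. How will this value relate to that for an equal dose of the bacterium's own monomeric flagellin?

The tag is the most obvious difference between your two proteins, and a mock purification can't test it. To matter, it would have to misfold much of the FliC or obstruct the surface that cells recognise. Flagellin's termini are already disordered in the monomer, and the main TLR5-binding surface lies in the D1 domain, away from the extreme N-terminus. Six histidines there are unlikely to disturb it, and even with a linker they change the molar dose by only a few percent. Moreover, 1 µg in a typical well is roughly 10 to 20 nM, well above what TLR5 usually needs, so a modest loss of potency should barely move your readout.

The purification also brings along imidazole, traces of nickel and host endotoxin. Dialysis followed by dilution into medium should leave the first two far below active concentrations. Endotoxin won't dialyse away, but intestinal epithelial lines generally respond much less to it than to flagellin, and your mock preparation would reveal a substantial effect of general carryover.

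That leaves the PBS, dialysis membrane and tubes, which could reduce the available monomer through polymerisation or adsorption. Polymerisation would bury the TLR5-binding surface, but it generally needs concentrated protein with filament seeds or strongly salting-out conditions, which ordinary PBS does not provide. Losses on the membrane are accounted for when you measure protein after dialysis, and later losses to plastic would have to remove most of the dose to matter.

I would therefore expect about the same percentage protection as with an equal dose of the bacterium's own monomeric flagellin, with any difference probably within the variation between blots. Your recombinant preparation is a reasonable stand-in for the native monomer in this assay.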